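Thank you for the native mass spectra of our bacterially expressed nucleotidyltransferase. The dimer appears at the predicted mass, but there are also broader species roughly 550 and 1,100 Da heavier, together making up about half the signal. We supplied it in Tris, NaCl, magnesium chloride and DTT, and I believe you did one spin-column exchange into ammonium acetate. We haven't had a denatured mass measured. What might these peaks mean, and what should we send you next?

My best bet is that your dimer carries one or two nucleotide ligands picked up from the bacteria. These can survive purification, and 550 Da is close to dTDP-rhamnose (548), dTDP-glucose (564), UDP-glucose (566) or GTP with magnesium (about 545). Residual salt after a single exchange would explain the breadth, though hardly the regular spacing. A covalent modification is less likely, but not yet excluded.

Please send about 100 µL at 20 µM, ideally without magnesium if the protein tolerates that, along with the exact construct sequence, known substrates and a buffer blank. We would proceed in this order:

1. Measure the denatured mass. A single monomer at the predicted mass points to noncovalent binding, whereas a persistent addition calls for peptide mapping.
2. Repeat the native spectrum after two or three exchanges into 200 mM ammonium acetate, which should sharpen the mass difference.
3. Release the ligand by collisional activation or methanol extraction, and identify it by negative-ion MS/MS. Sugar isomers will need chromatography against standards.

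Meanwhile, take a UV spectrum. An A260/A280 well above 0.6 supports bound nucleotide.

If you need empty enzyme, try a long wash on the affinity column with 0.5 to 1 M NaCl and no magnesium, then dialysis against EDTA, and send that too. Keep some untreated, because the ligand could be a natural substrate or feedback inhibitor.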